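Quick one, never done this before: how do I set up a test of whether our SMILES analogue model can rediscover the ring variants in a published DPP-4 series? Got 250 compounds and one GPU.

Hide some of the ring variants, give the model the remaining compounds as inputs, and count how many hidden rings it generates. Start with the pretrained model as it is, which should take hours at most on one GPU.

Standardise the 250 structures in RDKit, then use R-group decomposition to label the ring at the position of interest. Hold out about 20 to 30 percent of the distinct rings, along with every compound containing them. A random split by compound would leave the same rings on both sides and flatter the model. Make three to five such splits or, if you know the order of discovery, use early compounds to find later ones.

Before running, check the model's training set, because published DPP-4 series are often in ChEMBL. If yours is there, success could be memorisation. Report seen and unseen compounds separately, or use a series published after the training cutoff.

If the model was trained on randomised, aligned SMILES pairs, write the shared core first, since such models seem to keep the start and edit what follows. Shuffle atoms with RenumberAtoms, write with canonical=False and keep a string that opens with the core. If possible, force that opening as the output prefix, leaving the ring position free. The gain isn't guaranteed, so compare with canonical inputs on a few compounds. Keep inputs canonical for models trained only that way.

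Choose 20 to 50 varied inputs per split and sample 1,000 outputs from each at temperature 1.0, repeating with three seeds. Try one input first to check speed and validity. Canonicalise and deduplicate the outputs, ignoring stereochemistry for the main comparison. If you later fine-tune, use only the visible compounds and start afresh for each split.

Your main score is the fraction of hidden rings recovered on the correct core at the correct position. Also record exact compound matches, validity and recovery against the number of unique molecules generated, since finding a ring within 100 suggestions is much more useful than within 50,000. Note whether the potent variants turn up.

Finally, run a simple baseline with the same number of suggestions, such as mmpdb transformations built without your series, or attaching common medicinal chemistry rings in frequency order. Beating that consistently is good evidence that the model adds something. Have a chemist look over the unmatched rings too, since absence from the paper doesn't make them bad ideas.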